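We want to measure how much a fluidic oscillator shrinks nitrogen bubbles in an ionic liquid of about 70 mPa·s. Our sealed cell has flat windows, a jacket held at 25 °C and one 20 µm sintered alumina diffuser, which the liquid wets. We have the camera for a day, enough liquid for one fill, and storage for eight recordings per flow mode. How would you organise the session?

Most people would worry about the viscosity changing as the room warms, but your jacket takes care of that. I would look instead at the fact that treatment and control pass through the same component. If a treatment leaves that component changed, any control taken afterwards is partly treated, and the two conditions look more alike than they are.

Your shared component is the diffuser. In liquids like yours, steady bubbles come out roughly 25–45% smaller after oscillation, probably because the reverse pulses pull liquid into the pores and narrow them. That figure rests on a single apparatus, but alternating modes could hide half of the diameter difference you want to measure. Short pauses won't help, since the change lasts about half an hour and possibly until the diffuser is dried.

So take all eight steady recordings before the diffuser experiences any oscillation. Start with it clean and dry, focus and check for leaks under steady flow, and tune the oscillator only with the cell isolated. Once bubble size settles, spread the steady recordings over as long as the oscillatory ones will take, which gives you an estimate of drift. Then switch, match the mean flow at the cell outlet, let the size settle again and take the other eight.

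Report the reduction as 1 − O/S, where O and S are the oscillatory and initial steady number-mean diameters. Check that S − O clearly exceeds the extrapolated drift, and describe the recordings as repeated measurements of one run.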